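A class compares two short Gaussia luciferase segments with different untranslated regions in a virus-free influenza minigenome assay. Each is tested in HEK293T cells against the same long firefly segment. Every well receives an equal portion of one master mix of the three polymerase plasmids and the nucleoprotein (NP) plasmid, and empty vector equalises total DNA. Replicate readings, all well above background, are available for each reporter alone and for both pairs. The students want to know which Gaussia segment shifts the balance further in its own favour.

The usual normalised ratio answers this question. Subtract background, and for each pair calculate R = (F together / G together) / (F alone / G alone), where F is firefly and G is the signal from the Gaussia segment in that pair. Using the matching Gaussia-only wells corrects for one segment simply being brighter than the other. Values below one mean that competition favours Gaussia.

Work out R separately for each independent transfection, then compare the two pairs. The segment with the consistently lower R shifts the balance further. If the difference is small relative to the scatter between transfections, report that the assay does not distinguish them.

This ratio can mislead when support plasmids are varied. Extra polymerase without extra NP can lower expression, especially of the longer reporter, even as R rises. Here, one master mix fixes the polymerase and NP doses in every well, and both pairs share the same firefly-only reference. No additional support conditions are needed. Report the ranking as it stands, along with the cell type and doses used.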